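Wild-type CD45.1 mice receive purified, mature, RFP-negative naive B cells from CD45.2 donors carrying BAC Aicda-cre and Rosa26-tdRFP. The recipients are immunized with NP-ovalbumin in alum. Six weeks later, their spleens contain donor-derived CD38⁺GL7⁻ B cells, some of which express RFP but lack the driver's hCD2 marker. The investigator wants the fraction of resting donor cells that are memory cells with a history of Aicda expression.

Start by asking when a resting cell could have turned red. It either recombined its reporter while developing or did so after activation as a mature cell. Let d and a be the fractions of resting cells with each history. The observed labeled fraction is then f = d + a.

In an intact young mouse with this driver and a sensitive reporter, d can make up most of f. One then estimates it from transitional cells and requires further memory markers. Its size is not consistent across laboratories and should be checked in one's own colony.

Here, the transferred cells were already mature and RFP-negative. Anything marked in development stayed out of the graft, and the recipients' marrow carries neither transgene. Thus d is effectively zero, as the ordinary post-sort purity record can confirm, and f = a.

The usual calculation therefore holds. Gate live CD45.2⁺CD19⁺CD138⁻CD38⁺GL7⁻ singlets, count the RFP⁺hCD2⁻ events and divide by the total in that gate. Include the IgM⁺ cells, and report the result without a developmental correction.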